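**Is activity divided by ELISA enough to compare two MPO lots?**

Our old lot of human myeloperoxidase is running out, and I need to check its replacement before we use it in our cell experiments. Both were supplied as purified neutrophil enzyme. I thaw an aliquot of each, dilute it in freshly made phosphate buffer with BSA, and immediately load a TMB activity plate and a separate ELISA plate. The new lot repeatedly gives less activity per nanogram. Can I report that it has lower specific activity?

**Best answer:** Yes, provided the readings fall within the working range of both assays.

This ratio becomes misleading when MPO accumulates in cell culture medium. There, peroxide generated by cells and light inactivates a variable share of the enzyme before collection, and you need catalase during culture to compare what the cells originally secreted.

Your aliquots go straight from the freezer into fresh buffer and onto the plates. There is no conditioning period in which that damage could occur. Adding catalase would only consume the peroxide your TMB reaction needs.

Carry on with your present procedure. Run a dilution series of each lot, subtract buffer blanks, and keep development times equal. Use the old lot to calibrate both assays, then calculate 100 × active MPO / total MPO for the new one. Keep using separate plates, because the activity reaction can destroy antigen.

Report that percentage with its variation across independent aliquots. It tells you how the lots compare as they now stand, which is what you need for matching their activity.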